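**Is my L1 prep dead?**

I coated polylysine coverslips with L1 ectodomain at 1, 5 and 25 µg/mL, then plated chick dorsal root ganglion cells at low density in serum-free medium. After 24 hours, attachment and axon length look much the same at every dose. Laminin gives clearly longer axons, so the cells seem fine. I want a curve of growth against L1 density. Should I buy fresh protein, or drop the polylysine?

**Best answer:** Your protein may be fine. Even under those conditions, glass can support enough growth to hide its contribution, probably through proteins the cells release. Dropping polylysine leaves that background, and laminin is simply strong enough to show above it. Not every lab sees this, so try a bare coverslip.

To get your curve, take away the alternative footing:

1. Get hexagonal arrays of roughly 5 nm gold dots, checked by electron microscopy, at 30, 55, 70, 85 and 140 nm spacing.
2. Block the exposed glass with polyethylene glycol (PEG) silane. This step matters most.
3. Put thiol-nitrilotriacetic acid on the dots and charge it with nickel.
4. Add L1, His-tagged at its membrane-proximal end for orientation, at 1 µg/mL in PBS overnight at 4°C.
5. Give five 15-minute washes and plate.

PEG alone should hold virtually no cells, and axons should stop at the pattern's border. Plot attachment and length separately against 1.155 × 10⁶/d², the molecules per µm² for spacing d in nanometers, assuming one per dot.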